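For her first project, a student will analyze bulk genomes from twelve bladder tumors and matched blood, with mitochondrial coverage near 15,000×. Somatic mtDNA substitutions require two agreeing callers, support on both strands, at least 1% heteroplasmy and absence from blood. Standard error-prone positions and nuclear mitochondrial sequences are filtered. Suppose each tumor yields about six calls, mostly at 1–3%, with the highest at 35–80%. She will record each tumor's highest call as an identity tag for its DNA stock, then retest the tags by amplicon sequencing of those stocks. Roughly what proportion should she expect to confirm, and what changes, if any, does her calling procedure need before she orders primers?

The calls that matter here are the twelve she will actually retest. Most of her roughly seventy calls lie at 1–3%, where artifacts are most plausible, but taking the highest from each tumor leaves only those at 35–80%. At 15,000×, each tag rests on about 5,000 to 12,000 reads. Sampling error is under half a percentage point, so selecting the maximum barely inflates it, and sequencing errors or oxidative damage at around a percent or less cannot account for it.

Nuclear mitochondrial insertions that escape the filter are also far too scarce. Assuming nuclear coverage of 30–100×, a single copy contributes about 15–50 reads, or 0.1–0.3% of the mitochondrial depth. Reaching 35% would take a hundred or more copies, and an inherited insertion of that size would show in blood. An inherited heteroplasmy could have drifted upward in the bladder while becoming undetectable in blood, but it would still be present in the stock and work as a tag. A mismatched blood sample or heavy contamination from another person would typically give dozens of high-level differences, unlike the pattern you describe.

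The retest uses the same DNA stocks, so variation between tumor regions does not enter into it. Amplification bias may move the measured fraction somewhat, but is very unlikely to erase an allele carried by a third or more of the molecules. With mitochondrial templates outnumbering any one nuclear copy by hundreds to one, ordinary mitochondrial primer design is sufficient.

She should expect essentially all of the tags to confirm, most likely twelve out of twelve, and a miss would point to a failed PCR or a tube mix-up sooner than a false call. Her calling procedure needs no changes for this purpose, and she can order the primers.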